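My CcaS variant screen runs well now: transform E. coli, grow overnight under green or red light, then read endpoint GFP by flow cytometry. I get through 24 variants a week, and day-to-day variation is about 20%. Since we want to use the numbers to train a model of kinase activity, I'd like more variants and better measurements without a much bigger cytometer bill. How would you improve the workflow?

I'd move the routine screen to 96-well cultures and a plate reader, keeping the cytometer for spot checks. If your populations are unimodal, bulk fluorescence gives you most of what you need, and a few hundred variants a week becomes realistic. Transform in plates and keep glycerol stocks, so repeats start from a stamp. Validate the switch on 24 variants you've already measured, including dim ones, where autofluorescence will hurt most.

Spend some of that capacity on a light response curve. A saturated overnight endpoint can make quite different kinases look identical, which probably limits your model more than the 20% noise. Use red plus four or five green intensities spanning the wild-type half-maximal response, and fit the baseline, maximum and midpoint. A calibrated LED array such as an optoPlate, with black-walled plates, makes this manageable.

Before scaling up, check that those curves track kinase activity, since a weak kinase may still drive full output and replicates won't reveal that. Purify wild type, a phosphoacceptor mutant and about ten variants with chromophore, favoring those that look normal. Compare initial autophosphorylation rates per unit protein under green light, using [γ-32P]ATP or Phos-tag gels. If slow variants give normal curves, try lower CcaS expression and recheck. If they still do, describe your model as predicting reporter output.

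For reproducibility, dilute precultures into supplemented M9 so that they are still in exponential phase after six to eight hours of illumination. Stop expression with chloramphenicol, or another translation inhibitor if your plasmids confer resistance, and allow an hour in the dark for GFP maturation. Subtract a nonfluorescent strain's background and normalize to OD. Put wild type, a phosphoacceptor mutant and constitutive GFP on every plate, randomize positions, and repeat on separate days. Those controls should let you correct much of the daily drift.

If you need thousands of variants, switch to a pooled, barcoded library. Sorting into four bins per light condition, with around 100 cells per variant, costs relatively little per variant. Sequencing reporter RNA barcodes against their DNA counts avoids sorting entirely, but takes more development. Either way, include your measured variants for calibration.

Bear in mind that GFP reflects CcaS abundance, chromophore loading and the balance of kinase and phosphatase activities. Check protein levels for a subset, especially the dark variants, and hold out whole residue positions when testing the model so that it can't simply memorize sensitive sites.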